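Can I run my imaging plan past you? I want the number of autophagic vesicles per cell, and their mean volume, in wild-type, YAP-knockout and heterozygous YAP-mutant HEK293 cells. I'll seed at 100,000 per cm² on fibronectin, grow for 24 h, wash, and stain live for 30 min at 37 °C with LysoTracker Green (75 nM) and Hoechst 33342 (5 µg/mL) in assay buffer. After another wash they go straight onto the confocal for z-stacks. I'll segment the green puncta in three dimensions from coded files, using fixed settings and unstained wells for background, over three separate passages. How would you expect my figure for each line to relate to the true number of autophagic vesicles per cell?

What makes a punctum green here is acidity. LysoTracker is a weak base that accumulates in lysosomes, late endosomes and autolysosomes alike, while autophagosomes remain unstained until they fuse and acidify. For your count to approximate autophagic vesicles, nearly all acidic compartments would have to be autophagic. In fed HEK293 cells, I'd roughly expect tens of acidic structures but only a handful of autophagic ones, so the unwanted signal probably dominates.

That error needn't cancel between lines. Losing YAP can change cell size and may alter lysosome abundance or autophagosome maturation. If fusion were impaired, for instance, autophagosomes could pile up while your count stayed flat or fell. Unstained wells and fixed segmentation cannot reveal this, because the puncta are real.

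The staining also acts on the cells. Thirty minutes in buffer lacking amino acids and serum can begin inducing autophagy, and prolonged LysoTracker exposure can raise lysosomal pH. At 75 nM the pH effect should be small, but starvation could matter, so use complete imaging medium and consistent timing. Hoechst can photoconvert to a green emitter, but that signal is nuclear and easily avoided by acquiring green first.

I'd expect your figure to overestimate autophagic vesicles in every line, probably severalfold, while missing the autophagosomes themselves. The factor may differ by genotype, so even the ranking is unreliable, and mean volume will mostly describe endosomes and lysosomes. Report these data as acidic compartments. For your actual question, stain endogenous LC3B with LAMP1, or use modestly expressed mCherry-GFP-LC3 to count autophagosomes and autolysosomes separately. Add wells with and without bafilomycin A1 to the LC3 assay to distinguish increased formation from reduced clearance.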